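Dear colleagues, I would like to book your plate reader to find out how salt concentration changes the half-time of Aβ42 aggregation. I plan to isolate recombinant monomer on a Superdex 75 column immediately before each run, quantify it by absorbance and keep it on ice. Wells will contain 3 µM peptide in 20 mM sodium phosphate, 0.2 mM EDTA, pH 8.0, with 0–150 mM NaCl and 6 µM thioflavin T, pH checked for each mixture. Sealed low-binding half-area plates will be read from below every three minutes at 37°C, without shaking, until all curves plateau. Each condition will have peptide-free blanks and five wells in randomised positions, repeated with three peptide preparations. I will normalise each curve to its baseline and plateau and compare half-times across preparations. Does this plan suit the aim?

Imagine that we obtain smooth curves and clean blanks, yet the salt dependence is wrong. The first suspect would be seeds in the starting peptide, because secondary nucleation amplifies tiny amounts of Aβ42 fibril and blanks cannot reveal them. Isolating recombinant monomer immediately before use and keeping it on ice addresses this directly. Three preparations would also expose variable seeding or concentration errors, while randomised positions keep uneven warming from tracking salt.

Next we should ask whether salt changes the reporter. It can alter thioflavin T binding and fibril brightness, so raw plateau heights could mislead us. However, normalising each curve removes a constant brightness factor. We only need fluorescence to remain approximately proportional to fibril mass within each well, which is reasonable with 6 µM dye and 3 µM peptide. Fibril clumping could distort late readings at higher salt, but it is unlikely to move the midpoint much on a steep curve.

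Could salt be acting through something else? It can shift the pH of phosphate buffer, but each mixture is checked. EDTA binds trace metals that might arrive with the NaCl. Low-binding plates limit peptide loss and surface nucleation, and sealing limits evaporation. Plate movement during reading supplies slight agitation, but all conditions share the same schedule. Half-times should be roughly tens of minutes to hours, so three-minute sampling is adequate, and waiting for every plateau protects the normalisation of slow curves.

The buffer itself contributes roughly 55 to 60 mM ionic strength, so our series describes added NaCl above that background. This narrows the range but still leaves a substantial change in charge screening. Half-times alone will not identify which microscopic step responds, but our aim does not require that.

We should go ahead as planned. I am quite confident that the design suits the aim, and that the risk of an artefact creating or hiding a substantial salt effect is low.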